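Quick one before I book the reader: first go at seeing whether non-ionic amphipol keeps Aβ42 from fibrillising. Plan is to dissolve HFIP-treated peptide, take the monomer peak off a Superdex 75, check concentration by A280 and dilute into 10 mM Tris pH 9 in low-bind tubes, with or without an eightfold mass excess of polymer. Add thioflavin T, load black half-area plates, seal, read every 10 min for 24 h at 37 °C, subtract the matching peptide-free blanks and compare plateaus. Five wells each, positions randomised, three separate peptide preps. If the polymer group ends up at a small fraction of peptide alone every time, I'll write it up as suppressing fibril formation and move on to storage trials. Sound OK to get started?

Both the peptide and the dye must spend a full day in warm alkaline buffer, and each responds to it. Tris set to pH 9 at room temperature falls to roughly 8.7 at 37 °C. There, with little salt, Aβ42 is negatively charged and nucleates relatively slowly, so the peptide-only wells may not finish aggregating. The kinetic traces should expose a complete failure, and the size-exclusion step sensibly limits variation from pre-existing seeds.

Thioflavin T is the less obvious problem. In alkaline solution it is attacked by hydroxide and converted to non-fluorescent products, a process that warmth accelerates. The available dye may therefore dwindle while fibrils are forming. An apparent plateau could reflect growth offset by dye loss, and fibrils that appear late would look dimmer than those formed early. A polymer that merely delays assembly could then seem to suppress it.

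The amphipol could also take up dye in its hydrophobic interior or coat fibrils and block their binding sites. Being non-ionic, it should not attract the cationic dye electrostatically, but an eightfold mass excess still offers considerable hydrophobic surface. Peptide-free blanks correct background fluorescence, not reduced sensitivity to fibrils, and either artefact would recur in every preparation. Evaporation and position effects are already handled by sealing and randomisation. Soluble oligomers could escape detection too, which would matter for storage but would not contradict a claim limited to fibrils.

I would start with two additions. First, read endpoint aliquots with fresh thioflavin T in a neutral buffer strong enough to override the Tris, including peptide-only fibrils given polymer at that point to reveal masking. Second, compare both groups by negative-stain electron microscopy, so the claim does not rest on the dye alone. I am fairly confident that the original plateaus risk overstating suppression, though unsure by how much. If both checks agree with the traces, the write-up and storage trials would be justified.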